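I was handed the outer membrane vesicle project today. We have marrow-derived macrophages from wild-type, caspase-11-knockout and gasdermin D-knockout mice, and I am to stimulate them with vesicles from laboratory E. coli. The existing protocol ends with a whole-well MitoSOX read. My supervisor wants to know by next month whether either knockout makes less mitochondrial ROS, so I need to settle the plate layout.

My wild-type cells may burst and drop out of the reading, hiding any higher ROS. I'll therefore run everything, including unstimulated controls, with and without 5 mM glycine, from an hour before stimulation through reading. It blocks rupture but leaves gasdermin pores active, which is the separation I need.

Protection isn't established for our vesicles, so before staining I'll check lactate dehydrogenase release: 100 × (sample − unstimulated)/(fully lysed − unstimulated). Wild type must drop to around knockout levels, or I'll cut the dose. Only then will I see whether glycine uncovers a wild-type excess.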